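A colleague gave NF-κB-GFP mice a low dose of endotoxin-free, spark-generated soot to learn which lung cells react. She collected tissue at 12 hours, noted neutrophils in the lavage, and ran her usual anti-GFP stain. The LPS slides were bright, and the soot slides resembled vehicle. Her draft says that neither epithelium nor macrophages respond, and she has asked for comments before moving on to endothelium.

The slides cannot support that sentence. After a mild sterile exposure, every cell type can lack GFP staining despite inflammation, so endothelium may well look blank too. Limited sensitivity is the likely, though unproven, reason, and bright LPS slides establish only that strong activation is visible. She should isolate type II cells and neutrophil-free macrophages from fresh soot and vehicle groups, then run qPCR for Cxcl1, Cxcl2, Cxcl5, Tnf and Nfkbiz. Any population with several genes reproducibly above its own vehicle level counts as responding, even with no reporter signal.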